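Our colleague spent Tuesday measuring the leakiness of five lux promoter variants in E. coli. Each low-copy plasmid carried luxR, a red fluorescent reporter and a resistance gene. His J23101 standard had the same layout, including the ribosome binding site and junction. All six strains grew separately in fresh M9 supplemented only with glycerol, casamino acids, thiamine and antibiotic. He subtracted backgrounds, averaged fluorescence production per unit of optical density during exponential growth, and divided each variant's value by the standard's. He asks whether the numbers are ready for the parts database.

**Review:** The normalization is sound. With LuxR in a J23101 strain, the question is whether those cells also encounter its inducer, 3-oxohexanoyl-homoserine lactone (AHL). The pair can repress J23101, making anything divided by it appear stronger. In this experiment, the medium contained no AHL and the plasmids encoded no synthase to make it. LuxR was therefore uninduced, and the identically grown standard is the right denominator.

Keeping luxR in the standard was also a good choice. Expressing it can draw resources away from the reporter, and the shared layout puts a comparable load on both sides of the ratio.

His calculation is the usual one. With corrected fluorescence F and optical density OD, the synthesis rate is S = (dF/dt)/OD, and S(variant)/S(J23101) gives Relative Promoter Units. Nothing needs to be repeated or adjusted.

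He should submit the five values as basal activities, with whatever replicate variation he measured. The entry should name the host, backbone and medium, and describe the reference as carrying LuxR and grown without AHL.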